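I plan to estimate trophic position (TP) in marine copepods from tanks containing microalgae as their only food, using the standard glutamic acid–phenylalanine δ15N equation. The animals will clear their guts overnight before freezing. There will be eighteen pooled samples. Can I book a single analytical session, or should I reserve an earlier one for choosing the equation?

Undigested algae would be most people's concern, but gut clearance covers that. You are also relying on published constants, which can mislead when carried to animals unlike those behind them.

In Norwegian killer whale skin, for example, Glu − Phe widens less per step than assumed, and TP comes out about two levels low. There, proline does better, with TP = 1 + (Pro − Phe − 3.1)/4.5. Its record across labs is mixed, so with whales you would check known diets first and compare only within one population and tissue.

That trouble requires a mismatch between animal and calibration. Zooplankton grazing on algae are among the very organisms on which the standard constants rest. Book one session, run your normal standards and duplicates, and calculate TP = 1 + (Glu − Phe − 3.4)/7.6. For your copepods, a value near 2 is the right answer.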